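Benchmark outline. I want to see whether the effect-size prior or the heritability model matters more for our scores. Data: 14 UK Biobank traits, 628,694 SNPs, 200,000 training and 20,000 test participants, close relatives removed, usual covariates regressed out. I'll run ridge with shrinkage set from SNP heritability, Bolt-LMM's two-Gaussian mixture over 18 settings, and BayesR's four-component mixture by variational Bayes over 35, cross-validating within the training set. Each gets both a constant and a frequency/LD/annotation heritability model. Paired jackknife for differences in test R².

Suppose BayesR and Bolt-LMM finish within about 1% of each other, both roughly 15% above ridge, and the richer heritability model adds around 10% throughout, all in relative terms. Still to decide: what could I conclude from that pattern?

My first question is whether the near tie between BayesR and Bolt-LMM could come from the fitting. Variational Bayes and a finite grid might cost BayesR some accuracy that full sampling would recover. But variational methods mainly misjudge uncertainty and how effects are divided among correlated SNPs, and prediction is fairly forgiving of both. Bolt-LMM uses the same kind of approximation, and accuracy is usually flat near the best settings, so grids of 18 and 35 should be adequate. To change the picture, BayesR would need a selective loss of several percent or more, whereas I'd roughly expect a percent or two. Any loss shared by the mixtures would only understate their advantage over ridge.

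I also wonder whether ridge is handicapped by having its shrinkage set from heritability. Under a single Gaussian prior, however, that is the theoretically appropriate penalty, and the optimum is broad. The heritability estimate would have to be badly wrong to account for a 15% deficit, which seems unlikely with 200,000 people.

I'd therefore take the pattern at face value, with the paired intervals showing its precision. Both choices matter, by broadly similar amounts. Moving from one Gaussian to a mixture gains about 15%, while moving from two components to four adds almost nothing. The richer heritability model adds about 10% whichever prior is used, so the benefits are complementary and compound to roughly 26% over constant-model ridge, taking an R² of 0.10 to about 0.126. The prior matters somewhat more when starting from ridge, although I'd jackknife that 15% versus 10% contrast directly before stressing it. Once any reasonable mixture is in place, the heritability model matters much more than which mixture it is. For these traits, SNPs and this sample size, I'd use the richer heritability model with whichever mixture method is cheaper to run.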